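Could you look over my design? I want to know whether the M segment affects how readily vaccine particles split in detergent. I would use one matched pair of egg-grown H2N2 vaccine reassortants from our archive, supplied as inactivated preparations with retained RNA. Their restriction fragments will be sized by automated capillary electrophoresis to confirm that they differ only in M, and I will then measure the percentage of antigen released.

Normally you would credit M with any difference between the pair, but digests, however precisely sized, sample only a few sites. Nearly all such reassortants carry amino acid changes, and occasionally sequencing finds both parents' versions of a segment. Sequence all eight segments from the tested passages and the actual parents, listing substitutions and inspecting raw traces for both alleles. Then add preparations of independently derived clones, sequenced likewise, because separate crosses often share mutations. Credit M only if antigen release follows it across verified, unmixed clones, with no shared substitution accounting for the pattern.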